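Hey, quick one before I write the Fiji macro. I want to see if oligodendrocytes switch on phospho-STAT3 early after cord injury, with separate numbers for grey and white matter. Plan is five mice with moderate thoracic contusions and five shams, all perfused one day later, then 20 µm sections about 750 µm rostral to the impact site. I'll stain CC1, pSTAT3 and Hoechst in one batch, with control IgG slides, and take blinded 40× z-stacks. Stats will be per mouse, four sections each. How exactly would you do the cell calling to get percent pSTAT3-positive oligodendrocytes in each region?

I'd start from Hoechst, since the pSTAT3 you want is nuclear and each nucleus gives you one object to count. Sectioning cuts some nuclei, but counting only those centred within a fixed interior depth handles that. Blood and debris could add background, though nuclear masks and your IgG slides should keep it small.

Next, each nucleus enters the denominator if CC1 surrounds it, so who else could get in? In sham cord, strong CC1 mostly means oligodendrocytes. But the antibody recognises QKI7, and astrocytes also express Quaking proteins and can stain with CC1, particularly when reactive. One day after contusion and 750 µm away, astrocytes should be among the brightest pSTAT3 cells. Any that cross your CC1 threshold would therefore land mostly in the numerator, and mostly in injured mice. That could mimic oligodendrocyte activation, perhaps especially in grey matter, where true oligodendrocytes are sparser. Blinding and control IgG wouldn't reveal it, and I wouldn't trust shape to separate them.

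So identity needs another marker. GFAP exclusion would miss weakly stained grey matter astrocytes, and Olig2 can appear in reactive ones. Nuclear SOX10 is cleaner, with CC1 then separating mature cells from precursors.

For the macro, draw grey and white regions with pSTAT3 hidden, segment nuclei in 3D, and measure SOX10 inside each and CC1 in a shell about 1 µm thick, excluding neighbouring nuclei. Call oligodendrocytes only when both pass fixed thresholds. Score them positive when background-subtracted mean nuclear pSTAT3 exceeds the 99th percentile of nuclei on injured IgG slides from that region, using the same cutoff for shams. Pool the four sections into one percentage per region per mouse, and report the counts too.

I think astrocyte contamination is likely enough to matter, though I can't predict its size. Add SOX10 as a fourth channel before staining, and count only cells positive for both SOX10 and CC1.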